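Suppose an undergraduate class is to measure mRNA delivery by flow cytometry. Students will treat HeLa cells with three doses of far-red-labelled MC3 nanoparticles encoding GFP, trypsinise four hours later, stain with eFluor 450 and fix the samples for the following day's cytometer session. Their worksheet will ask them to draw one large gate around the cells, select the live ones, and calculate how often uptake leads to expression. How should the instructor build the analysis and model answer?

Work out the denominator first. Within hours of this treatment, harvested cells include a membrane-damaged population with reduced forward scatter and similar side scatter. It grows with dose to about 40%, carries nearly normal particle fluorescence and has practically no GFP at four hours. My own hunch is that these cells translate or release the mRNA poorly.

eFluor 450 marks only about half of them, however much you extend the incubation. If their frequency is p, their share of the worksheet's "live" gate is

(p/2)/(1 − p/2).

At p = 0.4, a quarter of that gate is damaged, and students would read those cells as healthy failures of delivery. Propidium iodide (PI) with Annexin V labels them all, but requires unfixed cells, so the instructor needs a rehearsal.

1. Harvest untreated cells and all three doses on the class schedule, and compare their scatter.
2. Split each sample. Stain one aliquot with eFluor 450 and fix it as the students will.
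3. Keep the other unfixed in 100 µL of binding buffer containing 5 µg/mL PI and titrated Annexin V, starting at 1:200. Incubate for 15–30 minutes at room temperature in darkness, add 400 µL of buffer and acquire without washing. If colours overlap, use parallel wells given unlabelled particles with non-fluorescent cargo.
4. Compare the fractions that the two stains label, and back-gate particle-positive, GFP-negative "live" cells to see whether they have low forward scatter.
5. Confirm that the two populations remain distinguishable in the fixed aliquot, since fixation can change scatter.

Keep the worksheet if no second population appears and the stains agree. If it appears and remains distinct, have students take dye-negative cells in the main population as their working definition of live, and report frequency, uptake and GFP for each population at every dose. If fixation merges the populations, schedule same-day acquisition of unfixed cells.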